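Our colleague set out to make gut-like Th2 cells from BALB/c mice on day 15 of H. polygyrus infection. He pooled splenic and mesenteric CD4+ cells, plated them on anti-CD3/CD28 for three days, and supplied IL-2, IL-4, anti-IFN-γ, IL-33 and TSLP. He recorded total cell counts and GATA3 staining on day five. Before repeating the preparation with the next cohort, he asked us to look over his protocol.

The most valuable change is to remove anti-CD3/CD28. His cells were primed in the mouse, and stimulating them this way depresses the percentage and absolute number that become ST2+, with IL-33 offering little protection. Growth and GATA3 cannot reveal the problem, because conventional Th2 cells provide both.

He can also remove IL-4 and anti-IFN-γ, which these cells do not require. His TSLP adds no yield without IL-25, so he should either omit it or use both at 25 ng/mL, accepting a less well studied product.

The repeat needs only 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 in complete RPMI from day 0. He should seed uncoated 12-well plates with 1.2 mL at 0.5 million cells/mL, keeping IL-2-only wells and his original condition for comparison. On day five, he should count GATA3+ST2+FOXP3− cells and look for amphiregulin secretion, higher CCR8 and a KLRG1+ subset.

Whether a brief antibody pulse does the same harm is unknown. If he wants one, he should test it in separate wells using the same counts.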